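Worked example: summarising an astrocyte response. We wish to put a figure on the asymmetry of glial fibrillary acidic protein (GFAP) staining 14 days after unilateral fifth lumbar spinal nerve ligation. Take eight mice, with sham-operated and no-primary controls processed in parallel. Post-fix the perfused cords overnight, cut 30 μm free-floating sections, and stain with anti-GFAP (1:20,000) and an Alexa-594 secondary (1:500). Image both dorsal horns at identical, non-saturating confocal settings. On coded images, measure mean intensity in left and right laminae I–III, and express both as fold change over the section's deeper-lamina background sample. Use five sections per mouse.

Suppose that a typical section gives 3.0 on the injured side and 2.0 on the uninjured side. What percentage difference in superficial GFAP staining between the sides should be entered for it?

Both values are fold changes over background, so we should consider whether that background could distort the comparison. Nerve ligation can raise GFAP in the deeper laminae on the injured side, and this would shrink the apparent asymmetry if each horn were divided by its own local reference. Here, however, both horns are divided by the same sample from the same section. If we call its intensity B, the measured intensities are 3.0B and 2.0B, and B cancels when we take their ratio. A brighter or dimmer reference would change both fold values but leave the percentage difference untouched.

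Taking the uninjured side as the baseline, the calculation is (3.0 − 2.0) ÷ 2.0 × 100 = 50%. Repeat this for all five sections and average them to give one value per mouse, then compare those values with the shams, which should lie near zero.

For this section, enter **50% higher superficial GFAP staining on the injured side**.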